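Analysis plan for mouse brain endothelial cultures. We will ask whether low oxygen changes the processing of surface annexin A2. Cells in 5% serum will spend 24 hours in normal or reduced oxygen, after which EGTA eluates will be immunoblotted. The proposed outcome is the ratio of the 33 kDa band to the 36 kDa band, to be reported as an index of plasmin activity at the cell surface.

Taken at face value, this ratio could credit plasmin with another enzyme's work. A chymotrypsin-like activity, probably from serum, can generate most of the 33 kDa signal, and plasmin's fragment nearly coincides with it. Each oxygen condition will therefore include no inhibitor, 30 µM fresh chymostatin, 0.66 µM α2-antiplasmin, and both, from the outset. Using a C-terminal antibody, we will attribute to plasmin those fragments that survive chymostatin but disappear with both. Because support comes from one endothelial line, we will confirm that the pair leaves almost exclusively 36 kDa protein.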